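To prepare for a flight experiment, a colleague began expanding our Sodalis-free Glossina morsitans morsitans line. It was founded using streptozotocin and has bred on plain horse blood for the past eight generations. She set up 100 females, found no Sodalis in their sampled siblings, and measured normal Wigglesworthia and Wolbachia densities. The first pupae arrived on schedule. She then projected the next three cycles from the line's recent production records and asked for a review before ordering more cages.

Her projection is reasonable, and she can order the cages.

Normal Wigglesworthia and a punctual first larva can mislead when the mothers themselves are consuming streptozotocin. At 2.5–20 µg/ml of blood, the drug leaves that symbiont intact while the ovaries degenerate, and no further larvae follow the first cycle. This is why new lines are started on a continuous 0.5 µg/ml, with fertility followed beyond the first deposition.

These females have never consumed the drug. Their line has reproduced on plain blood for eight generations, and her forecast uses its own recent performance. There is no dose to adjust and no reason to hold the expansion for ovarian dissections or a toxicity pilot. Ordinary colony management applies.

1. She should continue feeding antibiotic-free blood about every 48 hours, under the same temperature and humidity as the parent stock.
2. She should mate each new batch of females three to four days after emergence, using males from the same line.
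3. For each cycle, she should multiply the expected number of surviving females by the line's usual larvae per female and its emergence fraction. Adding these products gives the expected number of adults.
4. From that total, she should subtract replacement breeders and flies needed for screening. The remainder is available for the flight experiment, while the full total determines cage space.
5. She should collect and date all pupae, log deaths, and update the forecast as the counts come in.
6. Every two weeks, she should run the usual Sodalis qPCR and microaerophilic culture, with ordinary colony flies as positive controls. The same DNA can provide Wigglesworthia and Wolbachia copies per host genome for comparison with flies of matching age.

She should also keep the line's feeding equipment separate from that of the ordinary colony, as usual. Nothing in its history calls for changing her schedule.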